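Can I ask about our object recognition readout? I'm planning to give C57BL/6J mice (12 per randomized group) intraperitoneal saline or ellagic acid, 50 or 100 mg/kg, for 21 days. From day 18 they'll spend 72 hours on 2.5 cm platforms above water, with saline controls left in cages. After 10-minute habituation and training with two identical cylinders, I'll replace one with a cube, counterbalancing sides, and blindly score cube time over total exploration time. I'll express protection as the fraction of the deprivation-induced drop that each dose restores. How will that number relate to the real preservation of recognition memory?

My first thought is that the cube is always the novel object, so any innate liking for it will be scored as memory. Counterbalancing sides does not remove that. But I need to follow it through the calculation, which is (treated − deprived)/(control − deprived). If shape adds roughly the same amount to every group, it cancels. Scores of 0.70, 0.50 and 0.60 for control, deprived and treated mice give 50% restoration, and so do 0.75, 0.55 and 0.65. The bias would need to push scores towards a ceiling or differ substantially by treatment, and neither seems likely with simple objects of similar size and material. It does mean that scoring above 0.5 would not by itself prove recognition.

Next I wonder about activity, since three days on platforms can leave mice agitated or sluggish, and ellagic acid might modify that. Dividing by total exploration removes a general change in investigation. To mislead, the change would have to leave mice barely sampling the objects, either in training or at test. Ten minutes of training usually gives this strain enough contact, and exploration totals from both sessions will show whether that held.

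I also notice that cage controls escape confinement and wetness as well as sleep loss. The drop therefore reflects the whole platform procedure, and protection could work partly through reduced stress. That limits claims about mechanism, but memory preserved that way is still preserved.

I would expect your fraction to be a reasonable, approximate measure of how much recognition performance each dose preserves, with no strong reason for systematic inflation or deflation. Zero means no benefit and one means control-level performance, although 50% need not mean half the underlying memory strength. It requires a clear deprivation effect: with a drop of 0.15 and a standard deviation of 0.10, I estimate a standard error of roughly 25 percentage points, so small differences between doses will not be interpretable.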